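How can one leaf have two water contents? Measure infrared reflectance from a wheat leaf, turn it over, and some indices tell you that the underside is wetter. The leaf has only one bulk water content, of course. Its faces probably differ in structure or composition, which the index also picks up.

Or take an enzyme that appears to prefer heavily methylated pectin. The bottle with more methylation may also hold shorter chains, and short chains often go with faster cleavage. Each time, we attribute to one property a number that another may have moved.

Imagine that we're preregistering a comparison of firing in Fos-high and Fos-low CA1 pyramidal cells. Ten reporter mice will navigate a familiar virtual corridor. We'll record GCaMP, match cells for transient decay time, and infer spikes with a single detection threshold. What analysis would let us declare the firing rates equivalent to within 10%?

Our two classes are the leaf's two faces, and transient size per spike is the hidden difference. In slices it is smaller in Fos-induced cells. You couldn't deduce that, and it remains unexplained. Matching helps with pectins because you can match chain length itself, but matching decay achieves nothing here, since kinetics are already similar. We would probably undercount Fos-high spikes and could certify an equivalence that isn't there.

So register a calibration too. Evoke known spike counts, including bursts, in both classes while imaging slices. Call the high-to-low ratio of integrated signal per spike g. Given roughly linear responses, divide your in vivo ratio of integrated signal per second by g. Purely as an illustration, equal signals with g = 0.8 mean 25% more spikes. Test equivalence on the corrected ratio, carrying through the uncertainty across animals.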